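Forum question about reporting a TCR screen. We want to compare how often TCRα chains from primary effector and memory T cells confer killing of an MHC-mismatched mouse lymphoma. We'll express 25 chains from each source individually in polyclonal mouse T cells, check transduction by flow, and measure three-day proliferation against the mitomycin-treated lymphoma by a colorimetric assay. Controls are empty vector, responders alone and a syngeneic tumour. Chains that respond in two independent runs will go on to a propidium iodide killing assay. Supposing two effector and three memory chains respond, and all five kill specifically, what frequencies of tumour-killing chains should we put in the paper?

The arithmetic gives 2 of 25, or 8%, for effector chains and 3 of 25, or 12%, for memory chains. Those are killing frequencies only if the 45 chains that failed the proliferation screen would also have failed to kill.

False positives look well controlled. Empty vector accounts for background alloreactivity, the syngeneic tumour tests specificity, and two runs guard against chance. Flow should expose failed transductions. None of these, however, shows that a negative chain is inactive.

Proliferation is a good proxy for recognition when resting cells meet a stimulator that supports their division. Here the responders have presumably been activated for transduction, and the stimulator is a lymphoma that may provide little costimulation. Each introduced α chain also pairs with many endogenous β chains, so only some transduced cells may recognise the tumour. Their growth must show above an existing allogeneic response, in a bulk colour signal. Killing generally needs less stimulation than sustained division, and cells can kill while dividing little or dying after restimulation. A chain could therefore confer real cytotoxicity and fail both proliferation runs.

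Finding that all five responders kill shows that the screen's positives are trustworthy, but leaves its sensitivity unmeasured. Missed killers seem a substantial risk, and they need not be equally common in the two sources, so even the direction of the comparison could change.

The best plan is to run the killing assay on all 50 chains, with the same controls, and report killers out of 25 for each source. Until then, 8% and 12% should appear only as the frequencies of chains conferring both proliferation and killing, which are lower bounds on killing in this panel. With exact 95% intervals of roughly 1 to 26% and 3 to 31%, they support no difference between sources.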